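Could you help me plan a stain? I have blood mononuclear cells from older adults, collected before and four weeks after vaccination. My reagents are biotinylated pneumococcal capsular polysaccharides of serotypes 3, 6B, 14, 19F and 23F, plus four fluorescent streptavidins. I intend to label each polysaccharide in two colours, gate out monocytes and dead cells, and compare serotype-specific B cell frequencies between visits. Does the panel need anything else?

Your design can go ahead as it is. Capsule probes need an extra blocking step when they carry sialic acid, as group B Streptococcus capsules do, because Siglecs on B cells can then capture them and mimic specific staining. Your five pneumococcal capsules are not sialylated, so anti-Siglec-9 would serve no purpose.

Give each serotype a unique colour pair, leaving the sixth pair unused. Prepare every colour separately by slowly adding streptavidin to a final polysaccharide-to-streptavidin molar ratio of 4:1. Quench with 28 µM biotin, and centrifuge at 2,500 × g for five minutes to remove aggregates.

After viability staining, Fc block and surface markers, keep one aliquot without probes. Incubate the others with probes at about 5 µg/mL for 30 minutes on ice, then wash.

Count B cells showing only their assigned two colours, and list cross-reactive cells separately. The unused pair tells you how low a frequency you can trust, which matters most before vaccination. Run each person's two visits together so that day-to-day variation does not look like a response.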